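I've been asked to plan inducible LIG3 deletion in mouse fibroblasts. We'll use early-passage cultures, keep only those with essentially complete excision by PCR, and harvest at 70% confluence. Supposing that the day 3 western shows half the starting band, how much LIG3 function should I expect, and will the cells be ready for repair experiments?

The usual worry would be cells escaping deletion, but the PCR criterion covers that. What bothers me is converting an amount into an ability. A molecule can satisfy a structural test and fail at its task, so such estimates tend to run high. Engineered helical proteins can be folded and heat-stable yet bind poorly, possibly because their helices are misarranged.

Half a band might therefore mean far less than half the activity, and I could postpone experiments on cells that are already ready. In chicken DT40 cells, extract ligation can all but vanish by days 2 to 3 while the band hangs on. No one has explained it, and evidence from other labs is mixed, so I can't give a number for fibroblasts without checking.

I'll follow apoptosis and plasmid end joining daily, starting with 0.5 to 2 µg of whole-cell extract on 50 ng of linear DNA. LIG3 accounts for most of that reaction in DT40, though intact cells also repair with LIG1 and LIG4. Provided ligase-deficient fibroblast extracts confirm this specificity, I'll start when joining bottoms out, ahead of apoptosis, however strong the band.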